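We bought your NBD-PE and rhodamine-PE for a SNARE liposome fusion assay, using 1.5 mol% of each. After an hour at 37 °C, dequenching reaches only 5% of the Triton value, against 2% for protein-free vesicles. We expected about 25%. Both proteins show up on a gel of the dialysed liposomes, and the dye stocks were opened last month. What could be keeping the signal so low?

My best bet is too few active t-SNAREs in the membrane. The dyes are unlikely to be at fault, since your concentrations are standard and a month at −20 °C in the dark is fine. Assuming neuronal SNAREs, I'd check these in order:

1. The t-SNAREs may be inactive, because syntaxin and SNAP-25 readily form dead-end 2:1 complexes. Co-express them or assemble with excess SNAP-25, and try preincubating the mixed vesicles overnight at 4 °C.
2. Incorporation may be poor, since a gel after dialysis also shows aggregated protein. Float the vesicles through Nycodenz and run the top fraction. Aim for protein:lipid ratios near 1:100 for synaptobrevin and 1:200 for t-SNAREs, keeping octyl glucoside around 1% until the dilution step.
3. You may have too little acceptor membrane. Put both dyes in the v-SNARE vesicles and use a four- to ninefold lipid excess of unlabelled t-SNARE vesicles.

Check the ratio and flotation first. If both are fine, add about 10 µM synaptobrevin C-terminal peptide (residues 57 to 92), as a clear boost points to trapped t-SNAREs. The fallback is the stabilised ΔN acceptor complex, which fuses within minutes.

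Also preincubate one t-SNARE sample with 10 to 20 µM soluble synaptobrevin. If the signal drops to 2%, your small response is real SNARE-dependent mixing.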